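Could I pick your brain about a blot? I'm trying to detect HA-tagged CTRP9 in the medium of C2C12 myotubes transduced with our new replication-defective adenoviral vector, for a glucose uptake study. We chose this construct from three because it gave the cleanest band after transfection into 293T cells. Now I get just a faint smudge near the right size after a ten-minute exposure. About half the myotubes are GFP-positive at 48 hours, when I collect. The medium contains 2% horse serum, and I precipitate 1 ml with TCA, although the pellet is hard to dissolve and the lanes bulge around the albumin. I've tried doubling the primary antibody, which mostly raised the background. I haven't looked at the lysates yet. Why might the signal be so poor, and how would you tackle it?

The likeliest problem is your sample preparation. That millilitre contains over a milligram of serum protein, which overloads the lane and traps CTRP9 in the pellet.

At 48 hours, wash three times and collect for 16 to 24 hours in half the volume of serum-free medium. Concentrate with a 10 kDa spin filter, or use anti-HA beads if you must keep serum. Return to your original antibody dilution.

Run lysate alongside, with 293T medium as a positive control. A strong lysate band with little secreted suggests retention, so add 50 µg/ml ascorbate to help the collagen domain fold. If both are weak, try two to four times more vector and collect later, since myotubes transduce poorly.

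Failing that, treat the myotubes with CTRP9 purified from 293T medium.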